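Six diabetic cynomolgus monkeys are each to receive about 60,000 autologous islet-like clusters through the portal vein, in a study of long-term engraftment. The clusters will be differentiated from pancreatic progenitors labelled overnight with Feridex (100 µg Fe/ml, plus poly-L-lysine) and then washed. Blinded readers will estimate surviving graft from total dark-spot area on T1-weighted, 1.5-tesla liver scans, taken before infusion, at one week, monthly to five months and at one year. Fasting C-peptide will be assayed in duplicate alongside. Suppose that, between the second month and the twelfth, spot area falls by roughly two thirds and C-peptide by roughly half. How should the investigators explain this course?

I first ask what makes a dark spot. It is the field disturbance around concentrated iron, which looks much the same whether or not the cell holding it is alive. C-peptide, by contrast, requires living cells that process proinsulin, so I have two readouts with different weaknesses.

Could liver macrophages be holding iron from dead graft cells? Some probably are, but that would preserve spots and hide loss. If it dominated, I would see a fairly steady spot area while C-peptide collapsed, and with no working graft I would see spots alongside pretransplant C-peptide. Here the area falls at least as much as the hormone. Macrophages also degrade Feridex over weeks to months, so retention may blur the timing and size of the loss without overturning it.

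Could the spots instead be fading from a healthy graft, through division, iron breakdown or clearance of debris from early cell death? Over ten months that could well account for some of the fall, but it would not halve C-peptide. Lower fasting glucose or heavier insulin dosing could reduce secretion, so I would check those records, though I have no reason to assume such a shift. Given blooming around iron and the residual pancreatic contribution to C-peptide, I wouldn't interpret the gap between two thirds and one half.

I would explain the course as a real, gradual, partial loss of functioning graft, with roughly half the secretion remaining and MRI supporting the direction without giving an exact surviving fraction. Because the cells are autologous, allograft rejection is not the explanation. The likelier causes are poor vascular support, metabolic stress in the liver, and death or dedifferentiation of incompletely matured cells without replacement. Liver sections stained for insulin, iron and a macrophage marker would help distinguish lost cells from surviving cells that have stopped secreting.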